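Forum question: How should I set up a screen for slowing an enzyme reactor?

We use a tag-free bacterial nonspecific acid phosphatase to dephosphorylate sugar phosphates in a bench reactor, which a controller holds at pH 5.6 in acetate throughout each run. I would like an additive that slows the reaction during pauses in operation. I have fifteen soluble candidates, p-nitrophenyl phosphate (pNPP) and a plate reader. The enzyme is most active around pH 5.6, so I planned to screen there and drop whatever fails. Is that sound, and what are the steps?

Best answer: Your plan is sound. Screening only at the optimum causes trouble when the compounds are meant for another pH, or for conditions not yet chosen. Inhibition can be faint or absent in acid and substantial at pH 8, and limited evidence shows that a stimulator can even become an inhibitor. But your controller holds the reactor at pH 5.6, so that is the only pH at which the additive has to work. One buffer is enough for the screen.

1. Make 50 mM sodium acetate, pH 5.6, with 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100. Check that the compound stocks do not shift its pH.

2. Start with 15 nM enzyme and 1 mM pNPP. Take a time course and choose sampling times within its linear part.

3. Test each candidate in replicate at 100 µM, adding 1 mM for potentially weak ones. Include vehicle controls and enzyme-free blanks containing each compound, which account for colour and spontaneous hydrolysis.

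4. Transfer timed 60 µL samples into 100 µL of 3 M NaOH and read at 405 nm. The alkali stops the reaction and develops the nitrophenol colour, which is very faint at pH 5.6.

5. Subtract the blanks and calculate relative activity as the rate with compound divided by the rate with vehicle. Keep candidates that reproducibly fall below the control scatter, and drop the others for this purpose.

6. Measure Km, then vary substrate (S) and inhibitor (I) for each hit. Compare the competitive model, v = Vmax·S/[Km(1 + I/Ki) + S], with alternatives. This matters in a reactor, where abundant substrate can overwhelm a competitive inhibitor.

7. Try the best hit in a small sample of real reactor mixture at pH 5.6. Since pNPP is artificial, set the final dose using your own sugar phosphate at its working concentration.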